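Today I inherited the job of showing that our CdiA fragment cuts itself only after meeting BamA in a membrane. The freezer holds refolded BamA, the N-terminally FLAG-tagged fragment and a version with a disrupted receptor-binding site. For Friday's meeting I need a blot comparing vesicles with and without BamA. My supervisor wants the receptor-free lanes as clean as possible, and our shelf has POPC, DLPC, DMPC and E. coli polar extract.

My instinct is to avoid thin PC bilayers, since proteins can enter them unaided, and to use extract, where BamA still folds barrels. But that would give me clean controls and no signal. CdiA seems to use BamA as a docking site without needing its gating action, so a lipid that suits folding need not suit CdiA.

That rules out the extract, and POPC fails too, as unsaturated PCs do. DLPC should work less well than DMPC, the best of the saturated C10–C14 PCs. The background that worries me is tolerable in DMPC: roughly one molecule in ten cleaves without receptor, while most cleave with it.

So I will reconstitute BamA by detergent dilution at about 600 DMPC molecules per protein, and treat empty liposomes identically. I will add CdiA straight from urea to 1 µM, with 2.5 µM BamA, and sample for four hours. The block must stay at 25 °C because DMPC melts near 24 °C. For each lane I will divide the cleaved band by the sum of both bands. The binding mutant should resemble the empty vesicles.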